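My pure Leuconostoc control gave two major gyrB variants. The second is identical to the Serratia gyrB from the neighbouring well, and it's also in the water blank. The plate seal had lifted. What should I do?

Repeat the PCR from clean DNA on a fresh plate. With a lifted seal and the neighbour's exact sequence in both your control and the blank, this is almost certainly well-to-well contamination. Your Leuconostoc culture is probably fine, and the second variant should not be counted as one of its alleles.

I would redo every sample on that plate, since other wells may have exchanged material less visibly. Go back to the original DNA tubes if the seal lifted during PCR or later, because reamplifying the products would carry the contamination forward. If it lifted on the extraction or DNA storage plate, extract again from the source material.

Use fresh water and reagent aliquots, and clean the bench and pipettes with 10% bleach followed by water, since escaped amplicon can seed later runs. Press the new seal down firmly around every well and along the edges, check that the heated lid clamps properly, and spin the plate before peeling it open slowly. Heat seals or strip caps are good alternatives if adhesive film keeps lifting. Scatter two or three blanks across the plate, include an extraction blank, and keep concentrated pure-culture controls away from weak samples, diluting them to a similar concentration.

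The repeat should give one dominant Leuconostoc variant and essentially empty blanks. If Serratia persists in the control alone, restreak the culture and extract from a single colony. If it persists in the blanks too, suspect a shared reagent or amplicon carryover, and replace the working primer stocks.

If you cannot repeat the samples, map that variant's read counts onto the plate layout, and do the same for other distinctive variants. Exclude affected wells, including any that lost volume, and report the rest cautiously with the incident noted. Avoid deleting Serratia everywhere or subtracting the blank's counts, because it may be real in some samples and the amount transferred will differ between wells.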